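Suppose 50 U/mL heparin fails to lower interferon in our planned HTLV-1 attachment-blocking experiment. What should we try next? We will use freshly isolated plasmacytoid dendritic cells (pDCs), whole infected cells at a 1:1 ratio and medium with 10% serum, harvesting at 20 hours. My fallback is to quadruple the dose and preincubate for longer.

Best answer: Both fallbacks assume that the target is exposed, yet yours is packed into a cell's outer coating. Packing can defeat competition, and a polymer that sticks along its length can pull two surfaces together.

Heparin probably does this between the virus-bearing matrix and the pDC. You could use up donors chasing inhibition while dismissing a real increase as noise.

Sparse evidence indicates that your starting dose, on intact infected cells, boosts contacts and interferon and leaves transmission apparently unchanged. For inhibition, switch to the envelope's receptor-binding domain. To understand the heparin result, titrate with an increase in mind, image conjugates at 4–5 hours, and test transmission independently in reporter T cells. Then stimulate pDCs with matrix isolated without heparin, adding the heparin only afterward. A rise there would mean that cell pairing isn't the whole explanation.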